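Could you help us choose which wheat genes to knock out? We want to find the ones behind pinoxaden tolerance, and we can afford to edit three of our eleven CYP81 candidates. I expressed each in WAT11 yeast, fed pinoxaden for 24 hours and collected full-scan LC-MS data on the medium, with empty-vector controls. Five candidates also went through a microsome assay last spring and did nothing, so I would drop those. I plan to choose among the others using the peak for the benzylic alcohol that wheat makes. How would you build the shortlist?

Build it around the carboxylic acid at m/z 347.160, and put all eleven candidates back in. During a day in yeast, oxidation of the aryl methyl group can continue until no alcohol is detectable. Yeast reductases can turn the aldehyde back into alcohol, but acid formation is effectively irreversible. Your planned search could therefore discard the genes you want.

1. Reopen your files and extract the acid, along with de-esterified pinoxaden (317.186), the alcohol (333.181) and the aldehyde (331.165), all as [M+H]+.
2. Accept even a small acid peak if it exceeds empty-vector background and fragmentation or a standard confirms it.
3. Look just as carefully at last spring's five negatives, since live cells can reveal activity that microsomes miss.
4. Test the remaining culture negatives in microsomes, since the reverse also happens. Tralkoxydim turnover will show that an enzyme works, but cannot validate a pinoxaden negative.

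Shortlist enzymes with a confirmed product in either assay. If you need specific activities to choose among them, use microsomes with quantified P450. Keep measuring the alcohol in your edited wheat, because the acid need not dominate there.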